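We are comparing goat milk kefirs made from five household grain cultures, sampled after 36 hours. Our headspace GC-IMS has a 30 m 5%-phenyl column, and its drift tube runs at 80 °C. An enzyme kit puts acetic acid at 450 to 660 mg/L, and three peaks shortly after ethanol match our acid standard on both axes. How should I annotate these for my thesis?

Leave them unnamed for now. Kefir can hold roughly 700 mg/L of acetic acid without showing it, while ethyl acetate plus diacetyl can imitate those peaks. This varies between laboratories, so inject all three standards separately yourself.

Then run a yeast-poor kefir assayed at 660 mg/L or more. If it lacks the peaks, the acid probably isn't their source. Quote your kit values, and provisionally assign whichever peaks match your aroma standards. Where diacetyl and the acid coincide, try heating the drift tube to about 120 °C, if permitted, or use a polar column.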